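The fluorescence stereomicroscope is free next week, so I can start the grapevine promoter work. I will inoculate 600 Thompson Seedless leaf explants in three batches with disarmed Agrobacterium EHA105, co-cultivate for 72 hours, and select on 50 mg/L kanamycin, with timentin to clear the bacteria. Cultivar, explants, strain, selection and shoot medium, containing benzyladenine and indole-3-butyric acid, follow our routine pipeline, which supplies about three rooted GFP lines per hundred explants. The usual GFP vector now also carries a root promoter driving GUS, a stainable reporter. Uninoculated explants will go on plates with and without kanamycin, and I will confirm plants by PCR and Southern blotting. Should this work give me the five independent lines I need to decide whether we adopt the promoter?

At three rooted lines per hundred explants, 600 should yield about eighteen, so the question is whether anything new could cut that below five. The cultivar, strain, selection and hormones are unchanged, and the routine figure already includes losses during regeneration and rooting.

The added cassette lengthens the transferred DNA by a few kilobases, which Agrobacterium handles readily, although some inserts may be truncated or silenced. Suppose that halved the usable yield to nine. Treating successes as rare independent events, the chance of getting at least five would still be about 95%. Variation between batches lowers that somewhat, but even losing a whole batch at the normal rate leaves around twelve.

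Could the promoter interfere with regeneration? The shoot medium contains an auxin, so a root promoter might switch on in callus. That would matter if it drove something toxic or a developmental regulator. It drives GUS, which plant cells tolerate well, so early expression should neither kill transformants nor select against active inserts.

Then there are plants that might be counted wrongly. Untransformed shoots can escape kanamycin, lingering bacteria can give a positive PCR or stain, and two shoots can descend from one event. The uninoculated plates test both selection and explant health, timentin suppresses the bacteria, and GFP shows which tissue is transformed. Southern blotting establishes integration and distinguishes siblings by their junction fragments. With successes scattered so thinly across 600 explants, most will come from separate explants anyway. Insertion position will make staining vary among the real lines, but comparing five independent events is what lets a shared pattern stand out, and rooted plants supply the very organ you need to examine.

The margin looks comfortable to me, and I think it very likely, better than nine chances in ten, that you will recover at least five independent lines with which to judge the promoter. My expectation is a dozen or more after the usual months of regeneration. Start next week as planned.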